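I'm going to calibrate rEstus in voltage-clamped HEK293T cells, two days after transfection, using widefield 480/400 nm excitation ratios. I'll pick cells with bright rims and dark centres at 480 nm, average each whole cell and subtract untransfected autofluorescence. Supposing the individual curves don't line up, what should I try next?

Best answer: Consider what you're averaging. A sum assigned to one source comes out too large whenever a second source slips past the reference. For example, fading of Prussian Blue particles in buffer overstates their breakdown if judged against water, because part of it is a reversible pH response.

Your second source is likely to be sensor in internal compartments, which ignores the clamp and is absent from untransfected cells. Probably because they're acidic, these can glow at 400 nm inside a centre that's dark at 480 nm. Each cell's ratio falls by its own amount, as though it were more depolarised.

So reanalyse first. Trace just the rim at 480 nm, overlay it on the 400 nm image, and delete stretches touching spots. Use identical pixels for both background-corrected means. The curves should then nearly coincide.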